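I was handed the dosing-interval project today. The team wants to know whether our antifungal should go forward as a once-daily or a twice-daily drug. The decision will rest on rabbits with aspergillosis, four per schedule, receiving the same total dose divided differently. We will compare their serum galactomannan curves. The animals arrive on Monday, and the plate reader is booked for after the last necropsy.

I need differences between curves to reflect the schedules. Yet uninfected rabbits can have persistently high galactomannan, and one such animal among four could make a good schedule look poor. Subtraction won't reliably rescue it, and a frozen baseline would warn me too late.

I'll book the reader for acclimatization, before catheters go in, and again for the day before inoculation. With 0.5 as my starting cutoff, I'll rebleed positives and replace persistent ones. Nothing gets randomized until I've read both rounds. Our colony may be unaffected, so Monday's batch will guide how many reserves I order.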